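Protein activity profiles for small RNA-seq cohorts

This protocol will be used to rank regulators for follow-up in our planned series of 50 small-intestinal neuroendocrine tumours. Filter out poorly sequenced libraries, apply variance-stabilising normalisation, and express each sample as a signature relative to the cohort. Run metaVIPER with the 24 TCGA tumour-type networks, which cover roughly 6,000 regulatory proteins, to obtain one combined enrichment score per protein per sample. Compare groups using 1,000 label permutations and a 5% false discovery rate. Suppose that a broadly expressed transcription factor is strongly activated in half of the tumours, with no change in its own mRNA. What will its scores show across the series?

Because metaVIPER scores a protein from its targets' expression, unchanged mRNA for the factor itself is no obstacle. The question is whether networks from other tumour types capture enough of its targets in neuroendocrine tissue. They would have to miss most of them, or misassign their direction, to erase a strong signal. That is a real concern for lineage-restricted regulators, but a broadly expressed factor is likely to share targets with several of the 24 networks. Poorly matched regulons tend to give weak scores, while the integration favours those with strong enrichment, so I would expect some attenuation at most.

Bear in mind also that the signatures are relative to the cohort. With half the tumours activated, the reference lies between the two states, which shifts the zero without removing the separation.

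You should see positive scores in roughly the 25 activated tumours and negative scores in the rest, with some spread in each group. Negative means below the cohort average and does not imply repression. If your comparison groups correspond to those halves and were defined independently of the scores, the factor should rank highly and probably pass the 5% false discovery threshold, although differential expression would miss it.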